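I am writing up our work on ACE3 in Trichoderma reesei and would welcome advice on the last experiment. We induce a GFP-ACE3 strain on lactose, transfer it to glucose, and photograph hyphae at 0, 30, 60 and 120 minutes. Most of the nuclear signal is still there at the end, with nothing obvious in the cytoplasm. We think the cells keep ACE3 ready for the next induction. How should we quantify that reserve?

Your most valuable addition is an anti-GFP Western blot matched to those four times. Cells can digest an activator and leave its sturdy GFP tag shining. In T. reesei the liberated tag seems to stay inside nuclei, so a reserve and a pool of leftovers could look identical.

First make sure the construct rescues an ace3 deletion. Try both tag orientations, because the wrong one can weaken function and signal.

Then repeat the transfer, freezing a portion of each culture the moment you photograph it. Keep extraction cold and include protease inhibitors. Run roughly 20 µg per lane, and do not trim away the lower membrane, where free GFP runs near 27 kDa.

Include three controls. An untagged strain reveals nonspecific bands. A stable fusion extracted alongside helps expose degradation during preparation. A GFP-only strain, loaded very lightly, marks the free tag, and imaging it shows how GFP distributes between nucleus and cytoplasm.

Using unsaturated exposures, plot the full-length band corrected for loading. Next, divide the full-length signal by all GFP-specific signal in its lane. If this ratio remains high, your images are a fair estimate. If it sinks, let the full-length band define the reserve. To call that reserve nuclear, blot isolated nuclear fractions.

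Measure cbh1 transcripts alongside for comparison. For turnover, start with about 50 µM cycloheximide and ask whether intact fusion vanishes faster than the glow. If you also follow reinduction, allow for new GFP taking about half an hour to become fluorescent.

I cannot predict the discrepancy. The evidence is qualitative, breakdown inside nuclei has only been inferred, and fusions differ, so yours may prove intact. Should you submit with pictures alone, write that nuclear GFP fluorescence persisted on glucose, while the amount of intact ACE3 was undetermined and could have dropped.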